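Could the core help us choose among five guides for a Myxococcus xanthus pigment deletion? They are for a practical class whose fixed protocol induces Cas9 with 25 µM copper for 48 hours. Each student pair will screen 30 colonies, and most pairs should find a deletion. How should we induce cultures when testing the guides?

Testing at one gentle setting can make modest responders appear unresponsive. Long lymph vessels, for example, seldom react to a pressure gradient that slows contractions in short ones, probably because too little flow gets through. Weak guides can likewise give nothing under mild induction, yet may yield deletions after four hours at 200 µM copper, well above the growth limit.

That may be true of some of yours, but it only misleads if you're asking whether a guide can work at all. You need one that works under the class protocol, and a guide that requires a pulse would fail your students anyway.

We'll therefore test all five at 25 µM for 48 hours, screen about 100 colonies each, and confirm deletions by PCR. Pick the best, aiming for roughly 10% or more.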